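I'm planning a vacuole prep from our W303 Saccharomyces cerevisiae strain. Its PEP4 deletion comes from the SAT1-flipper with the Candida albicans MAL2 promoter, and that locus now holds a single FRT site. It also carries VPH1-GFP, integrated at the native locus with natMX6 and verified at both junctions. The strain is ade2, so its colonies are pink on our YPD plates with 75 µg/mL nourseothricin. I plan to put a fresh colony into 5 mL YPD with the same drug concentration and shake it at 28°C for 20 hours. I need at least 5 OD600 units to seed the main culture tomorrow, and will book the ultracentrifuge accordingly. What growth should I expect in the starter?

The first thing to settle is which resistance gene your cells still carry. The single FRT site at PEP4 means the flipper cassette has gone, taking SAT1 and the MAL2-driven recombinase with it, so that promoter's behaviour no longer matters. However, natMX6 at VPH1 independently provides nourseothricin resistance. It is integrated, constitutively expressed and verified, and the leftover FRT site gives it no route out.

Your colony then moves from a plate into liquid containing the same 75 µg/mL of drug. Exposure can differ somewhat between the two, but this is an ordinary selective concentration, and forming colonies on it is good evidence that the cells will cope. A fresh colony should resume growth within two or three hours.

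As the culture grows, it draws adenine from the YPD. When that runs low, the ade2 block causes a precursor to accumulate and end up as red pigment in the vacuole. This can limit final density and add vacuolar fluorescence, but depletion should come after the density you need. Losing Pep4 matters chiefly during starvation, and tagged Vph1 should have little effect on growth in ordinary YPD.

Five OD600 units in 5 mL requires an OD600 of only 1. Even if your colony gives a starting value of just 0.02, that takes fewer than six doublings. Allowing two hours per doubling at 28°C and three hours of lag, you would get there in about fifteen hours, leaving five to spare.

I expect a dense, possibly pinkish starter at an OD600 of roughly 4 to 8, giving about 20 to 40 units. I'm very confident you will clear five units, though less sure of the exact density, so go ahead and book the ultracentrifuge. Use a whole, well-grown colony, and read a tenfold dilution of the thoroughly resuspended starter tomorrow, since an undiluted reading would underestimate what you have available to seed the main culture.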